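Seeing few mouse B cells switch to making the antibody IgE, a hasty reader might call them poor responders. Yet brief spells without serum are enough to depress switching, even with every stimulus present. Serum supplies steroid hormones that the cells use for the job.

A cystic fibrosis drug can be underrated too. The mutant channel it rescues passes less current in phosphate-free saline, probably because phosphate uptake helps it open. In both cases, something absent from the liquid is read as a weakness in whatever is being tested.

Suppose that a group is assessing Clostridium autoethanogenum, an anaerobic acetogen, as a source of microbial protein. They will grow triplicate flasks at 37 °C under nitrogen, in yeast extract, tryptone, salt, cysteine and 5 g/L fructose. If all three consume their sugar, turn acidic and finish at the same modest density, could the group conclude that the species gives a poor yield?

This recipe leaves trace nutrients to whatever its extracts happen to contain. When a supporting ingredient runs out, growth measures the supply of that ingredient, and replicates agree because they share the shortage. Here fructose, like the B cells' stimuli, is the conspicuous input, while a metal may be the missing support. A useful organism could be rejected, with acid taking the blame.

The particular suspect comes from a close relative. In this medium, called YTF, *C. ljungdahlii* is iron-limited even though it finishes its fructose. Adding 20 µM iron(II) roughly halves its cultivation time and lifts its optical density from about 1.2 to 2.

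For *C. autoethanogenum*, that is a suspicion to test before judging yield. Split one preculture between plain medium and medium with 5.6 mg/L iron(II) sulfate heptahydrate, and follow density and sugar frequently. If iron is limiting, consumption in the plain flasks should settle at a flat rate while sugar remains, and the supplement should remove that plateau and yield more cells.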